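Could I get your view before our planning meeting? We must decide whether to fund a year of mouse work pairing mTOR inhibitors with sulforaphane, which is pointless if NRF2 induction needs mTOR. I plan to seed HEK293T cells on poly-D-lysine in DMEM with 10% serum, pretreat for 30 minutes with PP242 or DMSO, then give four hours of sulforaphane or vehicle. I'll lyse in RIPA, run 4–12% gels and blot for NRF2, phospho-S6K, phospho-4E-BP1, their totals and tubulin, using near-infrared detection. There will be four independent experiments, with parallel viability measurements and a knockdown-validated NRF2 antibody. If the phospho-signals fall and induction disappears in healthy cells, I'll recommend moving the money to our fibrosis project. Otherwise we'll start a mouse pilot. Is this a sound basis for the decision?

The branch to examine hardest is the one that cancels the mouse work, since a misleading go-ahead would only cost you a pilot. Several risks are already covered. Viability measurements address dying cells, knockdown validation addresses NRF2's troublesome band identity, and the phospho-blots show whether mTOR was inhibited. Tubulin is long-lived enough to remain a fair loading control over four hours. Sulforaphane can itself affect mTOR signalling, and PP242 may lower basal NRF2, but your four treatment combinations reveal both effects. HEK293T cells are not mouse tissue, although they are a reasonable first screen for a conserved pathway.

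The harder problem is that PP242-treated cells differ from DMSO-treated cells in more than mTOR activity. PP242 can also inhibit other kinases, including PKC isoforms, RET and JAKs, and it reaches PI3K at higher concentrations. PKC and PI3K signalling can both influence NRF2. Falling phospho-S6K and phospho-4E-BP1 would show that the drug hit mTOR, but not that this caused the loss of induction. An off-target effect could give exactly your stopping result in healthy cells, in all four experiments.

Even a true mTOR effect might not carry over to your intended drugs. Sulforaphane works by slowing NRF2 degradation, so accumulation requires continuing translation. PP242 strongly blocks 4E-BP1 phosphorylation and can suppress that synthesis, whereas rapamycin and its analogues leave much of this phosphorylation intact. If the mice would receive one of those, you could abandon a workable combination.

I would make one change, which is to require confirmation with a chemically unrelated inhibitor before moving the money. Use the compound intended for the mice, or a more selective agent such as AZD8055 if that compound is PP242, at the lowest concentration that suppresses its expected phospho-targets. If both abolish induction, redirecting the funds is reasonable. If only PP242 does, or neither does, start the pilot. I am fairly confident that PP242 alone leaves a real risk of wrongly cancelling, though I cannot predict which result you will get.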